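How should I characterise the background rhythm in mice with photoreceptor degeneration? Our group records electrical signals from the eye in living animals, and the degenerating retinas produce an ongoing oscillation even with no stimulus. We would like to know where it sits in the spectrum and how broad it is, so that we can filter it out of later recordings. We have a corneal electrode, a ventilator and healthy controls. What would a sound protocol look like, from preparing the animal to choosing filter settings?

Start by choosing ketamine/xylazine. Urethane is tempting for long terminal sessions, but it pulls the rd1 rhythm down to about 7-8 Hz and sharpens it to roughly 1 Hz wide. Ketamine/xylazine gives 10-15 Hz, as in isolated retina, with a width near 5 Hz, even in paralysed, ventilated mice. Omit benzodiazepines, since diazepam nearly abolishes the rhythm, and distrust isoflurane and barbiturates, which also enhance GABA-A signalling.

1. Inject 87.5 mg/kg ketamine and 10 mg/kg xylazine intraperitoneally. This lasts about an hour, so supplement earlier with 10% ketamine doses.
2. If you need paralysis, first work out the top-up schedule in unparalysed animals. Establish surgical anaesthesia and ventilation before giving 0.4 mg/kg pancuronium intraperitoneally. Reflexes will be hidden, so watch heart rate continuously and supplement at any sign of arousal.
3. Separate breathing artefacts (1-3 Hz) from the peak. Spontaneous breathing is fine for rd1. For rd10 or P23H, with rhythms near 5 Hz, gradually slow ventilation to 60 breaths per minute on pure oxygen while monitoring gas exchange.
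4. Fix the head, tape back the whiskers and record from the cornea in darkness at 0.1-500 Hz, sampling at 2 kHz.
5. Filter five-second epochs at 1-45 Hz, discard artefacts and average each eye's spectra.
6. Fit log power as an aperiodic background plus Gaussian peaks. The mean is the centre, and the full width at half maximum is 2.355 standard deviations.
7. Set the filter at the median centre across animals, widening the median width to cover the spread of centres. For rd1, expect about 11-13 Hz and a bandwidth of at least 5 Hz.
8. Verify that healthy controls lack the peak and that it follows neither breathing nor heartbeat.

Never pool across anaesthetics. The drug effect rests on few animals, with no awake baseline, so leave the filter adjustable.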